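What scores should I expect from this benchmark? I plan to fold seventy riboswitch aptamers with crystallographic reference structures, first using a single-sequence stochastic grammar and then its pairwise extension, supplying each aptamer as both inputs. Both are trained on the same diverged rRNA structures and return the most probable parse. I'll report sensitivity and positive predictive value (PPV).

Many would first suspect unequal training data, but your grammars share theirs. More telling is that the test inputs differ from the training inputs in a quantity the model scores. Calibrations keep predicting their original circumstances. A quenched RNA probe that is dim in solution can shine in a gel, probably through quencher modification, so solution-based corrections overcount it.

Your change of circumstances is from partial to total conservation. If the grammar has learned that conservation signals pairing, it will pair loop bases, and you could wrongly dismiss pairwise folding altogether.

I'd expect surplus pairs, level sensitivity and lower PPV. The penalty is about 7–10 points for one grammar on tRNA and 5S rRNA, and only suspected for aptamers. Divide sensitivity by PPV: a rise with flat sensitivity would show overcalling. Treat that run as a control, and judge the pairwise method with partners of 55–80% identity.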